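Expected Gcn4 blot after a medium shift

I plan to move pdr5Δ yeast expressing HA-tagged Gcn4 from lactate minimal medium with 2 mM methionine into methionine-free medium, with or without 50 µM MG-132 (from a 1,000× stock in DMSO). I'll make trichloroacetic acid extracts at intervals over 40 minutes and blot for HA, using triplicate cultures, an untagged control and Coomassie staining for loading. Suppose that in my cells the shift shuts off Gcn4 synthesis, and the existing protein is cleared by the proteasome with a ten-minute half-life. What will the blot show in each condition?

If this blot misled you despite a clean untagged lane and even loading, the cause would probably lie in the drug addition, which neither control tests. DMSO might itself stabilise Gcn4, but it would have to lengthen the half-life severalfold to mimic the inhibitor. At 0.1% that is very unlikely, and adding the same amount to the drug-free culture covers it.

Alternatively, MG-132 might act too slowly or incompletely, making proteasomal turnover look drug-resistant. Deleting PDR5 limits efflux, and 50 µM is normally effective in that background. A five-minute lag would cost about 30% of the protein, still leaving far more than in untreated cells at 40 minutes. Having the drug already in the new medium keeps that lag short, and trichloroacetic acid stops degradation at sampling.

Without MG-132, expect the Gcn4-HA band to fall to roughly 50%, 25%, 12% and 6% of its starting intensity at 10, 20, 30 and 40 minutes. With MG-132, it should persist near its starting level or decline slowly, possibly with slower-migrating phosphorylated forms or a faint ubiquitin smear. Total Gcn4 should not rise, because synthesis has stopped. The untagged lane should lack the band, and Coomassie staining should remain even.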